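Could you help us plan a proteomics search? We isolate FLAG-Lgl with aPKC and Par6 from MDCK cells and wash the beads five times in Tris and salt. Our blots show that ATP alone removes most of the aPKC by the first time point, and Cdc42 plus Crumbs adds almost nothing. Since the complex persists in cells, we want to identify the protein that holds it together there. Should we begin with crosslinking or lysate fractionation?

A candidate list made now could send you after a stabilizer that doesn't exist. Your washes may simply have removed the kinase's ADP, allowing ATP to bypass regulated exchange.

First, preload half your beads with 10 µM ADP in buffer containing 10 mM MgCl₂, long enough that ATP-only release bottoms out. Skip further washes. Compare 100 µM ATP, regulators, and both, with matched ADP across loaded samples. If loaded complexes resist ATP until regulators join it, you need no extra protein to explain your blots, although altered exchange remains an inference. If loading changes nothing, start fractionating.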